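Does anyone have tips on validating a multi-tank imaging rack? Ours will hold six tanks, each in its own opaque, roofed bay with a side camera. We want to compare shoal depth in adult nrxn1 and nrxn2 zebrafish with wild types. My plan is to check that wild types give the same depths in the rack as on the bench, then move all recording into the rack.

Include the mutants in that validation. Wild types show no evident response to enclosure, yet it diminishes or removes nrxn2 bottom-dwelling and draws out nrxn1 surface-dwelling. Your bays could do likewise and still pass your check.

Run each line and its controls in a bay and uncovered in the room, with the same tank and water depth, starting with about four fresh shoals per genotype in each. Measure occupancy of all three vertical thirds. Move a line to rack-only recording once confidence intervals rule out a meaningful change in its gap from wild types.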